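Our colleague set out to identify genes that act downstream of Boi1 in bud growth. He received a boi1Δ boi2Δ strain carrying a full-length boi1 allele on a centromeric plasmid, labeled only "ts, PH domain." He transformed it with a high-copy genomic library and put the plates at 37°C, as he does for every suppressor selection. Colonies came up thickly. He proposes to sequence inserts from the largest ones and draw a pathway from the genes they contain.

The inserts cannot support a pathway until he shows that the strain fails on those plates without them. Some full-length boi1 mutants stop growing at 35°C yet grow quite well at 37°C. If his allele is one of these, he has selected little beyond uptake of a plasmid. The suspected reason is that PI(4,5)P2 rises at 37°C and helps the weakened PH domain hold the membrane. That mechanism is unproven, and the recovery is documented in only one background, so he should test his own strain.

I recommend postponing the sequencing and doing the following.

1. Measure the temperature on the shelves that will hold the plates.
2. Spot serial dilutions of the mutant and its wild-type BOI1 parent, both carrying empty library vector, on the selection medium. Incubate at 26°C, 33°C, 35°C and 37°C, and score after two days.
3. Choose a temperature at which the parent thrives and the mutant fails. This will probably be 35°C. Moving to 38°C or 39°C cannot be assumed to tighten the selection.
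4. Confirm that wild-type BOI1 restores growth there. Leave the allele on its centromeric plasmid, because such alleles were recovered that way and attempts at integration failed. Any new construct needs a new profile.
5. Repeat the library selection at the verified temperature, with empty-vector plates on the same shelf. If these grow, check the incubator, since a small upward drift can look like suppression.
6. Include high-copy CDC42 or CDC24 as a candidate positive control. MSS4 and RHO3 are less dependable for this purpose, because their rescue is partial and varies with the allele.
7. Recover each candidate plasmid, transform it into fresh mutant cells, and retest it beside empty vector.

Only inserts that restore growth while the empty-vector cells remain arrested should be sequenced and considered for the pathway.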